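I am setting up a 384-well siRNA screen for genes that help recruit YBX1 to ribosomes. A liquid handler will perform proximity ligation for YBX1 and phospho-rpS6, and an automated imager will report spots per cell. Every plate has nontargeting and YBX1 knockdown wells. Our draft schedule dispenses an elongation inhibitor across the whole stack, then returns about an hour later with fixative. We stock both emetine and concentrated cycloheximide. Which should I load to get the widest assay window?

Your imager counts amplification products formed wherever YBX1 and phospho-rpS6 were neighbors when fixative arrived, so the hour in the stack becomes part of the measurement. Regulators can leave stalled ribosomes during that wait. Either emetine or an hour of 200 µg/ml cycloheximide could narrow your window, with an accompanying rise in the initiation-arrest marker phospho-eIF2α.

Reprogram the handler to give each plate 100 µg/ml cycloheximide for 15 minutes at 37 °C, followed directly by fixative. Then run a pilot, since the evidence covers only one protein.

1. Compare this pulse with vehicle, calculating (pulse − knockdown)/(vehicle − knockdown) from spots per cell.
2. Blot matched cultures for YBX1 and for phosphorylated and total eIF2α and rpS6, since epitope levels also influence counts.
3. Screen with the pulse only if the ratio is roughly one and eIF2α phosphorylation remains basal. Otherwise, reduce exposure or fix untreated plates.
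4. Reserve puromycin and the harsher cycloheximide condition for separate disruption wells.
5. Check by sucrose gradient that YBX1 stays with polysomes after the pulse and shifts away after puromycin.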